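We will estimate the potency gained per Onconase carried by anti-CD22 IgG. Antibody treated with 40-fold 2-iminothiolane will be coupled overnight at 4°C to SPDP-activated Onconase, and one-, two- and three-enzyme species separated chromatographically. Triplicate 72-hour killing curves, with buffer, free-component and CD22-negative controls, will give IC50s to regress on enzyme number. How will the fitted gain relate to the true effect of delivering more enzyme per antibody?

The obvious reading is that a fall in IC50, expressed per mole of antibody, measures the benefit of carrying more Onconase. We will fit log IC50 against enzyme number and also report each step, since the gains need not be equal.

That reading would be undone if the more heavily loaded species bound CD22 less well, which would make the fit understate the gain. This needs modifications to fall in or beside the binding sites. However, the 40-fold reagent excess typically installs only a handful of thiols among roughly 80 to 90 lysines, most of them far from those sites. All three species come from the same thiolated batch, so they largely share any damage from that step. Adding one to three 12 kDa enzymes to a 150 kDa IgG will seldom obstruct even one arm, and the other would remain available.

Any binding loss should therefore be small beside the loading effect. With the controls confirming CD22-dependent killing, the fitted gain stands as a fair estimate of the effect of delivering more enzyme over this range.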